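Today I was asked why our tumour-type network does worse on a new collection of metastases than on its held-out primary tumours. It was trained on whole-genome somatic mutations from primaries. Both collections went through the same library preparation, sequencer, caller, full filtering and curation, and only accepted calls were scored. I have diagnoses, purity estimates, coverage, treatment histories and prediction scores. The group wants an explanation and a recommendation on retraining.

A drop like this reminds me that one context-specific false substitution can cause most of the loss when a model trained on curated mutations receives unfiltered calls from another pipeline. Here, though, both collections were processed and curated identically, and no failed calls reached the model. There is no gap between unfiltered and filtered input to explain. I will do the ordinary comparison of cohorts.

First, I will check the labels. Each metastasis must be labelled by its tissue of origin, and that type must be one the model knows. I will report unsupported types separately.

Second, I will calculate recall for each tumour type in both collections, with confidence intervals, and read the confusion matrices. This will show whether the decline is broad or confined to a few cancers.

Third, I will account for case mix, since a collection rich in difficult types scores lower even if nothing else changes. I will multiply each type's recall in the primaries by its proportion among the metastases and sum the products. That gives the accuracy I should have expected, and only the shortfall below it needs further explanation.

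Fourth, I will compare correct and incorrect cases within each type for purity, coverage and mutation count. Low purity or coverage can hide real mutations and leave the network too little information.

Fifth, I will split the cases by prior treatment. Some therapies, including platinum drugs, leave real mutations that may be uncommon in the training tumours. I will treat any association cautiously, because treatment and cancer type are linked.

Finally, if a deficit persists in good samples of supported types, I will recommend trying retraining with representative metastases. I will split by patient and judge the new model on untouched cases, checking that it still handles primaries. If case mix explains the difference, I will simply report performance by type.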